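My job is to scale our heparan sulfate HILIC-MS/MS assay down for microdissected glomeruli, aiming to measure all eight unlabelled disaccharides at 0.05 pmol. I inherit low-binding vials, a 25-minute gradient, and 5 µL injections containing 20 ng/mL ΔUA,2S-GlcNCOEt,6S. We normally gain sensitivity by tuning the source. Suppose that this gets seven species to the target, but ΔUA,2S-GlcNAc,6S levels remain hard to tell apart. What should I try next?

Scaling down reduces everything except the reference that I add. If that reference feeds signal into a similar compound's channel, better transmission amplifies the unwanted part along with the wanted part, and small amounts stay buried.

The straggler would be just one methylene short of my standard. Were sulfate loss responsible, I'd expect the trisulfated species to suffer first. I could spend weeks chasing a supposedly weak signal when the low readings were really too high.

Before blaming ionisation, then, I should test whether the internal standard is setting this analyte's floor. It can cost about a factor of ten in material, though the mechanism is unsettled. I'll compare solvent with replicate injections of standard alone at 5, 10 and 20 ng/mL. If the background scales and has the authentic analyte's retention and fragment ratios, an impurity is likely. Extra resolving power cannot remove that, so I'll use the least spike that gives precise areas, another lot or another standard. If it tracks the standard's retention, I'll alter the isolation window, fragments or gradient. Only if those blanks are clean will I turn to sulfate loss, adducts, adsorption and suppression.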